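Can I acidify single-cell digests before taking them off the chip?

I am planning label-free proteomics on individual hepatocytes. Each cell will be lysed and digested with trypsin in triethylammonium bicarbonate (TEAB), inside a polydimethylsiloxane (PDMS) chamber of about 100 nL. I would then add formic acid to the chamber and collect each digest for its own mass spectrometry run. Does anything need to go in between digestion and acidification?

Best answer: No, your sequence is fine. The combination to avoid in PDMS is hydroxylamine followed by formic acid, which produces bubbles and darkens the channels. It comes up when leftover tandem mass tag (TMT) reagent is quenched on a chip, and in that case you would replace hydroxylamine with Tris for about an hour.

Your workflow is label-free, so it has no TMT to quench and no hydroxylamine. A Tris step would serve no purpose, and TEAB is no reason to add one. Acidify the digests in their chambers and collect them as planned.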